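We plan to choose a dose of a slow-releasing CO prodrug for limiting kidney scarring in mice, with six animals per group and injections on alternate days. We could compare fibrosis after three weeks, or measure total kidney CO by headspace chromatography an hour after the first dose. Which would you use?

The second option folds different contributions into one value, where one can disguise another. Neurons that fire at opposite phases of a stimulus, for example, can score as unresponsive because their two peaks cancel.

In your case I would suspect swamping rather than cancellation, with the kidney's own CO obscuring the drug's. That probably explains why doses effective against lung metastases can give no detectable rise. Kidney may differ, but you risk escalating past a dose that works.

Use fibrosis, and don't make increased tissue CO a condition for advancing. Check tolerability, compare each dose with its matched CO-depleted product, and pick the lowest tolerated one that clearly and meaningfully reduces scarring. Trust kidney CO for dose selection only if it proves to track that benefit.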